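Dear Tomas,

Single-molecule fluorescence is meant to count how often two proteins bind in each of two orientations. But the dye, even at a protein's end, can destabilise one arrangement. Add a mild mutation and that arrangement vanishes, although it may still dominate without dye. The mutation gets blamed for what it and the label did together.

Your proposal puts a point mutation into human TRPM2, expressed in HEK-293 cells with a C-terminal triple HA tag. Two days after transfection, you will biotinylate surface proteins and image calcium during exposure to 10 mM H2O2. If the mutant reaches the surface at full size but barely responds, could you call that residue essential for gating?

Here again, one molecule carries two alterations and only one is on trial. An attachment can obstruct a protein's work while leaving its amount and location normal. Your tag stands where the dye stood, and the silent cells match the missing orientation.

Your case is worse, because this tag needs no help from a mutation. By itself it nearly eliminates the peroxide response and strongly reduces ADP-ribose currents, probably by disturbing the adjoining NUDT9H gating domain. Surface delivery continues, so a harmless substitution would give exactly your supposed result.

Rebuild both mutant and wild type with one HA copy followed immediately by a stop codon, which largely restores function. Compare them with untagged versions and mock-transfected cells, measuring peroxide responses and current density at 0.2 and 0.6 mM ADP-ribose with matched pipette calcium. Blame the residue only if its defect survives removal of the repeats.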